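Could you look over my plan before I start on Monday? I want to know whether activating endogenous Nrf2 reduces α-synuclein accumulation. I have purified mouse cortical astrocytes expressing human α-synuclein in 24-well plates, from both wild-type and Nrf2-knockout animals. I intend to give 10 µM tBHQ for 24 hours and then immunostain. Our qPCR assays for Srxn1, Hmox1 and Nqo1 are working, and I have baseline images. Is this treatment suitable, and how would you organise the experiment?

The α-synuclein left after treatment depends on both Nrf2 activation and how well the cells tolerate the activator. This causes trouble in cortical neurons, which repress Nrf2 and have weak antioxidant defences. Even after de-repression with trichostatin A, tBHQ can induce their Nrf2 targets without lowering α-synuclein, possibly because it adds oxidative stress. For neurons, one first compares activators by Jun induction at matched Nrf2 activation.

Your cells are astrocytes. They already express Nrf2, and 10 µM tBHQ does lower their α-synuclein. Go ahead as planned, with no de-repression step or comparison of activators.

1. Assign wells of each genotype to vehicle or 10 µM tBHQ, keeping solvent concentration and cell density equal. Repeat the design across independent culture preparations.
2. Collect RNA from companion wells at 8 hours and measure Srxn1, Hmox1 and Nqo1. Induction in wild-type cells confirms that your stock is active.
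3. Fix the imaging wells at 24 hours and stain them together. Include a well without primary antibody to assess background.
4. Acquire images at identical settings, with the treatment labels hidden. Quantify α-synuclein per cell and count nuclei, so that differences in cell number are not mistaken for differences in protein.
5. Express each treated value relative to vehicle in the same genotype, using the culture preparation as your replicate.
6. Test whether the treatment effect differs between genotypes. A decrease in wild-type astrocytes that is lost in the knockouts supports dependence on Nrf2.

If you see that pattern, report that Nrf2 activation lowers α-synuclein burden in cultured astrocytes. Staining measures how much protein is present, so a claim about faster degradation would need a separate turnover assay.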